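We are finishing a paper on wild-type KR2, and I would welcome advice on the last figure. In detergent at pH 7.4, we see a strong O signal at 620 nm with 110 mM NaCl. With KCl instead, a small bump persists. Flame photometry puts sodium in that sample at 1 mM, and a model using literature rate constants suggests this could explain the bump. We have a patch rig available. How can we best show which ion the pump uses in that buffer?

Measure what 1 mM sodium does alone before trusting the model. Near neutral pH, expect hardly any O. Your bump more probably comes from potassium, which KR2 transports weakly. The first two steps below matter most.

1. Prepare a potassium-free buffer using the non-transported cation N-methyl-D-glucamine (NMG). Bring its sodium to 1 mM and verify that on your photometer.
2. Record spectra in 110 mM sodium, in the NMG buffer, and in 1 mM sodium plus potassium, all at the same pH and ionic strength. Credit potassium with whatever the third shows beyond the second. Then exchange NMG for potassium in increments to see whether the bump grows.
3. Put those cations in your whole-cell pipette, since the pump draws from the cytoplasmic side. Trafficking signals on both termini will help if currents are too small.
4. Fit two exponentials to the decay after light-off. From amplitudes A and their time constants, calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Until it saturates, a substrate should give a larger stationary current and a shorter τ as its concentration rises.
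5. Probe protons at low sodium with pipette pH values from 6 to 9, running a known proton pump as a positive control. KR2's stationary current should stay flat. If an acidic bath reduces current without slowing it, consider inactivation.
6. Pair spectra with flash-induced currents at the same sodium and pH, weighting components by charge, Aτ, so that small, slow ones count properly. At pH 9, O can reappear with little change in current kinetics. Its amplitude is thus no measure of pumping, and its absence is no proof of proton transport.

The evidence covers only KR2, and other groups' findings vary, so let your own titration decide. Matching ionic strength addresses a possible general salt effect. Your paper should allow for residual sodium at alkaline pH and for proton transport with very high affinity.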